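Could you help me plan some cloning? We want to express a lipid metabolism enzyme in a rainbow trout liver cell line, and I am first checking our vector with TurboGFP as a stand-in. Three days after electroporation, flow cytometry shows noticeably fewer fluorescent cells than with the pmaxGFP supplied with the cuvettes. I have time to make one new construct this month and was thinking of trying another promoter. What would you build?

Build the kit backbone with your own TurboGFP insert, keeping its translation start context. The kit's GFP can give brighter cells than its close relative TurboGFP, lifting more of them above background, so your promoter may be fine. Electroporate all three plasmids at equimolar doses on separate days, gating on a nonfluorescent plasmid. Judge your vector against the new construct within each day. If they match while pmaxGFP leads, the insert explains the gap. If yours still trails, test promoters and introns. Evidence is limited, so let this comparison establish the effect in trout.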